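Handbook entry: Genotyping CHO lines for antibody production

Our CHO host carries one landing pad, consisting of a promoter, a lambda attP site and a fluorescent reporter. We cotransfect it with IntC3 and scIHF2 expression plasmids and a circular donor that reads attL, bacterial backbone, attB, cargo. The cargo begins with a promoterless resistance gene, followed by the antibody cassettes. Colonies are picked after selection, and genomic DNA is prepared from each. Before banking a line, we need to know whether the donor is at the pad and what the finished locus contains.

Draw your expected locus with the whole donor inserted through attL, and screen for the competing routes alongside it. Although attB is the natural partner of attP, IntC3 with scIHF2 tends to use attL when offered both, without first removing the backbone. Testing only attB junctions can therefore miss every targeted clone.

1. Open the donor at attL and read around the circle. The exchange is POP′ × BOP′ → POP′ + BOP′, so no attR forms. Expect flank, pad promoter, attP, backbone, unused attB, cargo, attL, pad reporter, flank.

2. Check the selection before transfecting. The backbone will separate the promoterless resistance gene from the pad promoter, so consider a marker with its own promoter. Resistance and a fluorescence change do not identify the route, and most colonies showing both may fail confirmation.

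3. Pair a pad promoter primer with a backbone primer, and a primer at the cargo's far end with a pad reporter primer. These span the two expected junctions.

4. Map insertion through attB and insertion of a backbone-free circle, and run PCRs for these in parallel, because a preference does not exclude other products.

5. Subclone positives, since colonies can be mixed. Sequence both junctions and confirm the internal order by PCR.

6. Check copy number with a Southern fragment extending into the genomic flank, because junction PCR overlooks copies elsewhere.

7. If you require entry through attB, rebuild the donor without attL. If you require a backbone-free line, design a separate Cre or Flp excision and verify it.

8. Record the route of each independent clone. The preference is unexplained and rests on limited evidence from one human locus, so it needs retesting in CHO. If all n clones agree, the one-sided 95% lower bound on that route's frequency among recovered clones is 0.05^(1/n). Retest after changing the integrase variant, locus or cofactor conditions.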